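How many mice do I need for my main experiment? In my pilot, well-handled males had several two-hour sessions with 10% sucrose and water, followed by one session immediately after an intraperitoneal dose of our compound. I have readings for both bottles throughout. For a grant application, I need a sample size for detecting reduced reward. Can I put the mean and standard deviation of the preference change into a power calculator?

People usually do, but that change may include the injection's own effect. Even saline, when injections are unfamiliar, can raise water intake without reducing sucrose, lowering 100 × sucrose / (sucrose + water). An inflated effect would leave you underpowered.

Check both volumes. If water rose, repeat the pilot after injecting vehicle before sessions on consecutive days, since alternate days may not suffice. Continue until water on injected days returns to its uninjected range, then estimate the effect against concurrent vehicle controls. Evidence is limited, so verify the saline response yourself.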